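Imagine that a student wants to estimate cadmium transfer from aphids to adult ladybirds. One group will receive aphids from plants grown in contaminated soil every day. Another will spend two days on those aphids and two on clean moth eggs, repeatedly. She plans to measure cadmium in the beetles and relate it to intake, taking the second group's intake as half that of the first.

Intake estimates come from counting prey offered and prey left, then subtracting predator-free losses.

1. Why question one half? Adult Orius majusculus bugs alternating between moth eggs and caterpillars remove about a third as many caterpillars per prey period as on caterpillars alone. Ladybirds may or may not follow suit.

2. Which groups are needed? Keep both, with aphids alone as the worst case. Add eggs alternating with nothing to test whether aphids contribute nourishment.

3. What decides the intake figure? Compare removal per living beetle per aphid period. She should use one half only if the rates roughly match, and otherwise use her counts.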